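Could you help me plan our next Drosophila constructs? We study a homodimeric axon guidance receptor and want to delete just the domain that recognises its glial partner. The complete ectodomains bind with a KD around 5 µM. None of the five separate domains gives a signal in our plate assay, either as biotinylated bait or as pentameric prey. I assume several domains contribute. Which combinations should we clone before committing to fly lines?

Hold off on cloning and measure those five baits by surface plasmon resonance (SPR). A fragment of a homodimer can look inactive both ways round on plates yet retain almost full affinity on a sensor chip, so your blanks do not establish a shared site. Evidence for this is narrow and the mechanism unsettled, but you have the constructs to check.

On streptavidin, immobilise about 150 response units of tag alone, with equimolar amounts of each domain and the complete ectodomain on other surfaces. Flow freshly gel-filtered, monomeric glial protein over them at 20 µl/min, covering 0.5 to 50 µM. Subtract the tag response and fit the plateaus to R = Rmax × C / (KD + C), with C the injected concentration.

If one domain reproducibly shows specific, saturable binding, with affinity and dissociation like the complete protein, it is your deletion candidate. It may still need to dimerise. Give negatives another run at higher density with a matched reference. Only if all five fail should you check folding and oligomeric state and move to neighbouring pairs or forced dimers.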